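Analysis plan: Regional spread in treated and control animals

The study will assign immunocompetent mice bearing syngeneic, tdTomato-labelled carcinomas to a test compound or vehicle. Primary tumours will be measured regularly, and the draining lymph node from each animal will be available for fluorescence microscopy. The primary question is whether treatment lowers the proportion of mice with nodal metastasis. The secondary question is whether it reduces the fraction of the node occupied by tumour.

A quick tally of red, CD45-negative clusters would label some metastasis-free mice positive and could make an effective compound appear inactive. Follicular dendritic cells (FDCs) store tumour-derived tdTomato independently of metastasis, lack CD45 and form continuous networks. Their exclusion is therefore the central requirement of this analysis.

**Sampling.** Nodes will be taken when primaries reach a shared target size, so that growth inhibition is not mistaken for an effect on dissemination. Tumour weight and time since implantation will be reported. Fixed nodes will be cryosectioned at a minimum of three separated depths, or throughout if small deposits are to be detected.

**Staining.** CD21/35 will identify FDCs and IgD will delineate follicles, alongside DAPI and native reporter. Adjacent sections will receive CD169 and LYVE-1 for sinus macrophages and lymphatics.

**Classification.** A reader unaware of allocation will mask reticular fluorescence on CD21/35-bright networks and punctate fluorescence in macrophages. Tumour will be defined as intact, nucleated cells with reporter throughout the cytoplasm and none of these markers. Candidates bordering follicles will require confocal z-stacks. Podoplanin will not be grounds for exclusion, as metastases can express it even when the implanted line does not.

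**Outcomes.** Each mouse will be classed as positive or negative by a threshold registered before slides are read. Percentage burden will equal 100 × summed confirmed tumour area / summed node area. Node size and germinal centres will not count as evidence.

**Quality control.** FDC-associated reporter area will be tabulated by arm to show how far it would have inflated scores. Positive nodes with exclusively follicular signal will be reread. Nodes from mice carrying a poorly metastatic labelled line will illustrate reporter transfer, which tumour-naive nodes cannot do.

**Limitations.** Support comes from a single tdTomato mammary model. The false-positive rate and best section interval are unknown, and the burden formula is conventional.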